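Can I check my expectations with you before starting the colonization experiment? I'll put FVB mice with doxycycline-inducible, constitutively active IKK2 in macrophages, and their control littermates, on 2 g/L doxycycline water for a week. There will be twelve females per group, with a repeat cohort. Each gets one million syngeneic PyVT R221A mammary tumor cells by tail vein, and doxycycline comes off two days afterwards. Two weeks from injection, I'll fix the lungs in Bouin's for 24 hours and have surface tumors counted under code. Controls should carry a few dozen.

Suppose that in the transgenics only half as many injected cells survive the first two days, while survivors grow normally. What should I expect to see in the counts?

Let me work from what a surface tumor represents. Each comes from a cell or small clump that lodged, survived and grew large enough to see. The count is therefore roughly the number injected, multiplied by early survival, multiplied by the chance that a survivor forms a visible nodule. You are halving the middle term and leaving the others alone.

Would anything distort that proportion? A few dozen nodules should be distinct enough to count without much merging, and they are unlikely to compete appreciably within two weeks. IKK2 activity will take some time to fade after doxycycline comes off, but you have stipulated that survivors grow normally, so the same fraction should become visible.

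I do wonder about relying on one cultured line, since R221A might be unusually sensitive to activated macrophages. But both groups receive the same cells, and any such sensitivity is already included in your assumed halving. It bears on extending the finding to other tumors and does not alter this prediction.

Individual mice will scatter. If the standard deviation is roughly 40% of the mean, twelve per group gives about 16% error on the ratio. A twofold difference should usually be clear despite some overlap, and the repeat cohort will tighten it.

So expect about half as many surface tumors in the transgenics, say 18 against 36 in controls, with similar nodule sizes in both groups.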